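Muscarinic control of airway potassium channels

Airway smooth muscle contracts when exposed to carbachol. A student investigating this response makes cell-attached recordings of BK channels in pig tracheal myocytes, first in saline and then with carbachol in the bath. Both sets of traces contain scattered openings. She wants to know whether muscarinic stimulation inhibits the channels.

Such traces arise from competing influences. Carbachol raises calcium, which opens BK channels and can conceal simultaneous inhibition, while resting activity leaves little room for a decrease.

To separate these influences, apply 1 µM ionomycin in a bath containing 1.8 mM calcium, await steady activity, and then add carbachol with ionomycin still present. Measure the fall from that plateau. Calcium is already high, so there are openings to suppress, and carbachol should raise it no further. Check this by imaging airway cells. Chelating calcium instead might disable the enzymes that carry the inhibitory signal.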